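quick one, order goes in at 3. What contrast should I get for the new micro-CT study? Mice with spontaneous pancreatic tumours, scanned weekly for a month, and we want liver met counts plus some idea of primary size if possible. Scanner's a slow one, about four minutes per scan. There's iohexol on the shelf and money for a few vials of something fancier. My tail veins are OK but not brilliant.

Order ExiTron nano 6000. One tail vein dose of about 100 µL per 25 g mouse enhances liver for weeks, so it should cover the month. Allow roughly five mice per vial, plus a spare. Scan from 24 hours, with respiratory gating if available, and count mets as dark holes, realistically from 0.5 to 1 mm.

Intravenous iohexol clears too quickly for your scanner, but intraperitoneally it can outline the primary. Pilot 1 mL at about 50 mg iodine/mL after the liver scan, or use ultrasound if you have it.

ExiTron nano 12000 also works if stock is short. Both persist in macrophages, so consider Fenestra LC for immune studies, accepting repeat injections. Fenestra also accumulates in KPC primaries, making them patchily bright by 24 hours, so add a vial to pilot separately if primary size matters. Include dim patches when measuring, and check size and met counts at necropsy.

Warm the tails and use a saline-tested 30G catheter to avoid wasting doses.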